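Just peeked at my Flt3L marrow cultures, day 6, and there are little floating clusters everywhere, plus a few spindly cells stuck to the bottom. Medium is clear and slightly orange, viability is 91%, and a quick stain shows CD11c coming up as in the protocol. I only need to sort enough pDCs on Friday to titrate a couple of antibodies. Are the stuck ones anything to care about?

No, a few spindly adherent cells are normal in Flt3L cultures. They're usually macrophages or stromal cells from the marrow. Floating clusters, 91% viability and rising CD11c are what you want on day 6, and clear, slightly orange medium just reflects growth. Keep to your usual feeding schedule and otherwise leave them alone.

For Friday:

1. Collect the floating and loosely attached cells by gentle pipetting, then rinse once with cold PBS. Don't scrape or trypsinize, since the pDCs come off easily and the stuck cells can stay behind.
2. Spin at about 300 g for five to seven minutes, resuspend in cold buffer with 2% serum and 2 mM EDTA, and block Fc receptors before staining. Filter just before sorting.
3. Gate live singlets that are positive for CD11c, B220 and Siglec-H and low for CD11b. Keep the CD11c gate generous, because pDCs are dimmer than conventional DCs.
4. Sort into medium with serum and use the cells that day, as purified pDCs survive poorly overnight. At 50,000 cells per point, two six-point titrations plus controls need roughly 700,000.

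If these are flow antibodies, you can probably skip the sort. Titrate on the whole harvest with twofold dilutions and gate on pDCs using other markers. The remaining cells often provide a useful negative population for choosing the concentration with the best separation.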